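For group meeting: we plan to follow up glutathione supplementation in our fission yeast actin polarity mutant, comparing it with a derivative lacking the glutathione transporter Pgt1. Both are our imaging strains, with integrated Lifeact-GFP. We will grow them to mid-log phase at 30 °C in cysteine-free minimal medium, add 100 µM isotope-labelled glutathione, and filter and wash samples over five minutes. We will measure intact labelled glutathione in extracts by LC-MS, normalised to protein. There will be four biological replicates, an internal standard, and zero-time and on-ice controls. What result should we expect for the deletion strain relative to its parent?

Our measurement asks how much intact glutathione gets into the cells in five minutes, so we need to consider whether anything besides Pgt1 could deliver it. Pgt1 is the high-affinity glutathione carrier in the fission yeast plasma membrane, and 100 µM is a concentration at which it should work well. Cysteine represses its expression, but our medium has none, so the parent should have transporter available when the label arrives.

The actin background deserves a thought, since a polarity defect could alter endocytosis or the delivery of membrane proteins, and Lifeact-GFP can itself perturb actin. However, both strains carry the mutation and the reporter. These could shift the parent's absolute rate, but we have no reason to think they would strip Pgt1 from the surface of growing cells. Fluid-phase uptake also takes in far too little medium over five minutes to rival a concentrating transporter.

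The deletion could have changed the internal glutathione pool or cell size as well. Both strains still make their own glutathione, though, and neither had an external supply during growth, so large differences are unlikely. The isotope separates new arrivals from the existing pool, while normalising to protein handles modest size changes. Label could conceivably enter as breakdown products and be rebuilt, but that takes cleavage, import and two synthetic steps, with the fragments diluted by unlabelled amino acids. We would expect little of it so soon.

That leaves label clinging to walls or filters, which would make up a larger share of a small signal. Our zero-time and on-ice samples already estimate that background, and the internal standard covers differences in ionisation between extracts.

We should therefore expect labelled glutathione to climb steadily in the parent and stay close to background in the deletion, with at most a small residual slope. We can be very confident of a large reduction, though less so of its exact size, and we should run the experiment as planned.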